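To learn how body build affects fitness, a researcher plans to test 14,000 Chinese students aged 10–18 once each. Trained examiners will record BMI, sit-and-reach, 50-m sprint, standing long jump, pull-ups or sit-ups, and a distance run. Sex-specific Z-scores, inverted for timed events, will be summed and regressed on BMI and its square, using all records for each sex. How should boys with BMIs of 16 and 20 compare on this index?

The natural expectation is an inverted U, with thin and heavy boys both doing worse than those in between. But your Z-scores are standardized only by sex, so a 10-year-old is scored against the same mean as an 18-year-old, and we need to ask who has each BMI. A BMI of 16 is ordinary at 10 or 11 and very thin at 17, whereas 20 is fairly heavy at 10 and ordinary at 17. Your boys at 16 will therefore be mostly younger, and those at 20 will include many more who have gone through puberty.

That would matter little if performance changed only slightly with age, but boys' standing long jump rises from roughly 150 cm to 220 cm over this range, and their 50-m time falls by roughly two seconds. As a rough estimate, the two BMI groups will differ by about two years in mean age, which is worth around half a standard deviation on each of those tests. With contributions from the other events, that could add one to three points to the sum, probably more than the effect of build between these BMIs. A large sample will only estimate this mixture more precisely.

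There is a related problem if younger boys do sit-ups and a shorter run while older boys do pull-ups and a longer one. Those results must be standardized within each test, or the index will partly record which test was taken.

Expect boys with a BMI of 20 to score clearly higher than those at 16, largely because they are older. At the same age, the gap should be smaller and may reverse, with 16 doing as well or better among the youngest and 20 doing better among the oldest. To learn about build, standardize each test within sex and year of age, use BMI-for-age Z-scores, and allow the curve to differ by age.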